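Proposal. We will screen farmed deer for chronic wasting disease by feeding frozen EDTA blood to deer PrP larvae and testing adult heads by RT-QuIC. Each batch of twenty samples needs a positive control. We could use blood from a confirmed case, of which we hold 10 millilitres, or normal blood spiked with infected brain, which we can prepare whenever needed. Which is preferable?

Review. The second control imitates the samples but takes its active ingredient from somewhere else. Such a control shows that the added material is detectable, and can conceal a complete failure to detect the natural kind. Here brain could supply seeding in batch after batch while infected deer were reported negative.

Use the confirmed case's blood, and expect it to expose a problem with the readout. Unlike brain, infected blood yields no detectable seeding in these flies, although it hastens their loss of climbing and their death. Whether blood prions are too scarce or propagate differently is unresolved.

The proposal should therefore be rebuilt around phenotype. At 250 microlitres of a 1:100 dilution per feed, your stock is ample. Run it beside buffer and uninfected frozen EDTA blood, in both PrP flies and driver-matched non-PrP flies. Follow climbing in three vials of 15 females of equal age, all mated, and score deaths three times weekly. Treat significantly faster decline than with uninfected blood, confined to PrP flies, as a presumptive positive. Confirm it in donor material, and give negative fly RT-QuIC no veto.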